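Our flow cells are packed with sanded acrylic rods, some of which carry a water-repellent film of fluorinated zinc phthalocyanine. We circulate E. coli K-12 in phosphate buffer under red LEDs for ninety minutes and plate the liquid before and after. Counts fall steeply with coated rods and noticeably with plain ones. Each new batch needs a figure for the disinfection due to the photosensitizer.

1. Run coated and plain rods, each lit and dark, at least in triplicate. Match roughness, packing, aeration, temperature and sampling times so that comparisons are fair.
2. Calculate L = log10(initial count / final count), because independent losses add on this scale.
3. Take your background from the coated dark run. A hydrophobic fluorinated film can almost abolish the cell loss seen on sanded acrylic. Subtracting the plain-rod loss would then remove a background that the coated rods lack and understate killing.
4. Compare the plain runs. Equal losses implicate the support, while extra loss under the LEDs indicates light or heat damage.
5. Report [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)], which compares each surface with itself. If the coated dark loss is negligible and the plain runs agree, credit essentially the whole reduction to photosensitization. List the plain-rod loss separately.
6. Repeat the dark measurement for every batch, since evidence for reduced adhesion is narrow. If that loss is substantial, recover and plate attached cells and compare total survivors.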